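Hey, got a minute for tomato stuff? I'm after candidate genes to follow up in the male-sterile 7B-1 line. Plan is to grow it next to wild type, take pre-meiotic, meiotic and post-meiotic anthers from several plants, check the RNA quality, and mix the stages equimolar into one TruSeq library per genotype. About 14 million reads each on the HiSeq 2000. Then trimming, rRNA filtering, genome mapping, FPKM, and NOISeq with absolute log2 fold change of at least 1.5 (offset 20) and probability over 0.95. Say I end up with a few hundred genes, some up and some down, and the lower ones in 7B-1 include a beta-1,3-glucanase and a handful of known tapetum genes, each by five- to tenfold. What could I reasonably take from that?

You'd have a reasonable candidate list, and a good working hypothesis that tapetum function and callose breakdown are disturbed in 7B-1. I'd put the glucanase and the tapetum genes first for follow-up.

The main limit is having one library per genotype, which means NOISeq can't estimate biological variation, so treat the 0.95 as a ranking filter. That's unlikely to overturn your best candidates, though. Pooling several plants averages out some individual variation, the offset damps ratios from weakly expressed genes, and five- to tenfold is well beyond your roughly 2.8-fold cutoff. Mixing stages mostly costs you timing information and subtler changes.

The biology also fits together. The tapetum secretes beta-1,3-glucanase to dissolve the callose around tetrads, and failure to release microspores at the right time can cause sterility. These genes could well be downstream of the original defect, so they're candidates for involvement without necessarily being the mutated gene. Next I'd run qPCR on separate stages from independent plants, and look at the tapetum and aniline blue-stained callose in sections.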